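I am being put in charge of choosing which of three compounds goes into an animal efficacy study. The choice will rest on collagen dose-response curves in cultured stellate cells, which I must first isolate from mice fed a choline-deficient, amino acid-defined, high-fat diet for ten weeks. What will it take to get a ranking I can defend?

I should put 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin into all isolation buffers except the initial EGTA perfusate. Otherwise, preparations from this diet consistently harbor bacteria, even under precautions adequate for chow livers, and dying cultures could pass for collagen suppression. The evidence comes from one facility and leaves the bacteria's origin unresolved.

Protection is incomplete, so I will keep working aseptically and inspect the cells at harvest and daily. I will rank the compounds only on treated preparations that pass those checks.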